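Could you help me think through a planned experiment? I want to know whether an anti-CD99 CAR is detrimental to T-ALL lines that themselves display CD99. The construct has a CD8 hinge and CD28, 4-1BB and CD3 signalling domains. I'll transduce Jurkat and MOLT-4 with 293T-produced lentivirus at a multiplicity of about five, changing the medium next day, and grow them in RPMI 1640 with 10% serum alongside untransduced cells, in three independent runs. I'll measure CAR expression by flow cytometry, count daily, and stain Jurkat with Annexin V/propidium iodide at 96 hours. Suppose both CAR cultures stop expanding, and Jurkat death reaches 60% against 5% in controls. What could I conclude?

Your untransduced cells miss both the CAR and the virus, so transduction itself could contribute to the difference. To explain your result, though, it would have to arrest two lines and kill more than half the Jurkat cells. Both lines normally tolerate lentivirus at a multiplicity of five with a next-day medium change, showing at most a brief lag and modest death. Sustained arrest and 60% death at 96 hours would require an unusually toxic preparation. An irrelevant-CAR vector made alongside would check that.

The mechanism is less certain. These lines are poor cytotoxic effectors, so death need not mean conventional fratricide. CAR binding could trigger activation-induced death or death signalling through CD99 itself, and antigen-independent signalling could contribute. Each of those would still be harm caused by the construct.

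Provided flow confirms expression, you could reasonably conclude that this anti-CD99 CAR is detrimental to both lines, halting net expansion and causing substantial death in Jurkat. Recognition of their own CD99 is the likeliest cause, though establishing that needs CD99-knockout cells or a non-binding CAR. For MOLT-4, counts alone would not distinguish death from arrest.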